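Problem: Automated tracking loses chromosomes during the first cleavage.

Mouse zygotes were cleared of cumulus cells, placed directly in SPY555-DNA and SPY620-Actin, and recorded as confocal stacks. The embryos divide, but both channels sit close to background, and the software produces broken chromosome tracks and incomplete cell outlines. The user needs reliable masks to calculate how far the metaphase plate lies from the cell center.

Likely cause: The embryos were stained inside the zona pellucida. Although this coat is porous, taking it off is reported to improve zygote labeling greatly. Looser thresholds admit noise into the masks, while extra light or dye can disturb division.

Remedy: Prepare a fresh batch.

1. Watch a few zygotes at a time in acid Tyrode's, and lift them out as soon as the zona dissolves.
2. Pass them immediately and gently through several KSOM drops.
3. Stain for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, without oil, at 37°C in humidified 5% CO₂.
4. Wash and mount in medium with each dye at 1:1,500, then add oil.
5. Reset exposure and thresholds on these embryos. The previous exposure may saturate metaphase chromosomes and distort their masks.

Verification: The improvement is a qualitative report from a single laboratory, so check it against intact siblings at identical, unsaturated settings. Before trusting the positions, confirm that division timing matches that of unstained controls, including zona-free ones.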